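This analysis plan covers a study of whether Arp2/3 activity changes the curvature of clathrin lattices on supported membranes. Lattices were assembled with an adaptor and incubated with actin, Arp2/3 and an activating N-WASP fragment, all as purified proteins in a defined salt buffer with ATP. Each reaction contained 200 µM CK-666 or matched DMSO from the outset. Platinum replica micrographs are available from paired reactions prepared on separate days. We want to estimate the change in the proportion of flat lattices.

Most people would begin by comparing the flat fraction directly between drug and vehicle samples, and that is the right analysis here.

The comparison can mislead when living cells receive CK-666 in 2–10% serum. Branched actin then remains plentiful, possibly because serum inactivates the drug or stimulates Arp2/3, and the role of the complex is underestimated. Such experiments call for about 18 hours in 0.1% serum, treatment in the same low serum, and an equally starved vehicle control. Our reactions consist of purified proteins in buffer and never encounter serum. We therefore need no pretreatment or additional group and will use the existing images.

1. A person who is not scoring will replace the image names with random codes.
2. We will sample fields on a fixed grid, excluding broken replicas and damaged membrane before the codes are revealed.
3. As the routine check on any inhibitor, we will confirm that it acted by recording the fraction of lattices in contact with branched filaments. Vehicle reactions should contain networks, and drug reactions should contain far fewer. Unbranched filaments will not count as failure, since actin can polymerize without Arp2/3.
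4. We will label each lattice flat, domed or spherical and measure its projected area. A second scorer will repeat a subset to assess agreement.
5. For each reaction, we will divide the number of flat lattices by the number of all classified lattices.
6. We will subtract the vehicle value from the drug value for each day and report the mean paired difference with its 95% confidence interval. Each day's pair counts as one replicate. Lattice area will be a secondary outcome, handled in the same way.

If branching is suppressed, a positive difference will indicate that Arp2/3 promotes curvature in this preparation. A narrow interval around zero will indicate little contribution under these conditions. Either conclusion will apply to the reconstituted system only.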